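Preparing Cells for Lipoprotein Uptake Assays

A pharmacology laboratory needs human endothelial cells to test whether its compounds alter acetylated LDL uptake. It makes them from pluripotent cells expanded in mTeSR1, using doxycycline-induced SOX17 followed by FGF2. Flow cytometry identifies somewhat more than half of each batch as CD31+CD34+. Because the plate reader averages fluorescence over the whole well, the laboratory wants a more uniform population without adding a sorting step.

Preparation for endothelial programming begins during stem cell maintenance. Transfer the cultures to albumin-free E8 for several passages before switching on SOX17. Three is a sensible starting number, although the minimum is unknown. This can reduce the fraction lacking the two markers from around four in ten to around one in ten, which surplus FGF2 does not achieve. Albumin is only a suspected cause, as the media differ in other ways. Evidence across lines is lacking, so verify the benefit by converting adapted and unadapted cultures under identical conditions and harvesting them together.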